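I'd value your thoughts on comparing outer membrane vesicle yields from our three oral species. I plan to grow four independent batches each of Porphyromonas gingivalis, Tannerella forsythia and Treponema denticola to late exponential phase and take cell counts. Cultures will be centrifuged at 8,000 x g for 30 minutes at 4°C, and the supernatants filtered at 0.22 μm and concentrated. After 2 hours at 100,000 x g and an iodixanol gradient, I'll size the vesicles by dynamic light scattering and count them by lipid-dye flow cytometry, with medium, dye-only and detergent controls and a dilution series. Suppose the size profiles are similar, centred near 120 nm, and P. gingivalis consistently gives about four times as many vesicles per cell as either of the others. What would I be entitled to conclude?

Your clearing spin is the first place I'd look for losses, since it acts on vesicles as well as cells. Roughly, a 120 nm vesicle travels about a centimetre in 30 minutes at 8,000 x g, so you might lose a tenth or a fifth in an ordinary tube. Clumps and large vesicles fare worse, both there and on the filter. But creating a fourfold difference would require the other two species to lose three quarters of their vesicles relative to P. gingivalis. That is unlikely for free particles of similar size handled identically.

The media and dye can also contribute particles. Serum supplements bring lipoproteins and vesicles, and lipid dyes form aggregates. Your gradient, medium blanks and dye-only controls address these, provided each species' own medium goes through the whole procedure. Detergent and dilution then check that you are counting individual membrane particles.

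Finally, the dye may stain these different outer membranes unequally, and cytometry misses the dimmest vesicles. That could shift the ratio, but explaining all of it would require most vesicles from both other species to sit below threshold. Similar sizes make this less likely, and heavy truncation would show in your fluorescence histograms.

You would be entitled to conclude that, under these growth conditions at late exponential phase, P. gingivalis yields about four times as many recoverable, detectable vesicles per cell, with a similar size profile in the filtered fraction. That reasonably indicates greater vesicle release. Report it as accumulated yield, since the species' different growth times prevent reading it directly as a production rate.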